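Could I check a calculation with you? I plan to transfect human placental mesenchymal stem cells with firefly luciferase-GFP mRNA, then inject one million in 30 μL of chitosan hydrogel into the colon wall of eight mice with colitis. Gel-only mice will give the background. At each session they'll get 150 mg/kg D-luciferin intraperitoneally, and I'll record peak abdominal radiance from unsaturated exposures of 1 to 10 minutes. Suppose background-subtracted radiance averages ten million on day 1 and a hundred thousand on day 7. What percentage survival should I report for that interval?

The first thing I notice is that the luciferase comes from transfected mRNA, so the cells can't replenish their template. Your ratio gives 1%, but calling that survival requires each living cell to emit as much light on day 7 as on day 1. Could that be roughly true? Your exposures are unsaturated and the luciferin dose is fixed, so light should track cell number reasonably well on a given day. Across six days, though, it won't. Expression from mRNA usually peaks within about a day and then fades, and firefly luciferase itself lasts only hours in cells. If output per cell halved daily, as a rough illustration, you'd lose 64-fold with every cell still alive. That's almost your entire drop, and gel-only mice can't correct for it.

So I wouldn't report a survival percentage. Report that radiance fell to 1% of its day 1 value, which could accompany either good survival or extensive death. To measure persistence, use stably integrated luciferase, and check the endpoint with human-specific Alu qPCR or staining of the colon.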